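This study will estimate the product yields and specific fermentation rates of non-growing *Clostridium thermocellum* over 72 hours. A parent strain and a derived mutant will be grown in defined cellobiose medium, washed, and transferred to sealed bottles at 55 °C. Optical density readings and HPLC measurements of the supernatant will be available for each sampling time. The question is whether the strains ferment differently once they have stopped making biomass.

Growth will be arrested by sulfur limitation with urea retained, because nitrogen removal stalls fermentation after about a day, possibly by depriving glycolytic enzymes of ammonium. We will omit sodium sulfate and cut cysteine tenfold to 0.01 g/L. Analysis will begin at the OD plateau, after roughly one doubling. Yields and rates will use fermented cellobiose, defined as moles consumed minus half the moles of glucose released. Because rates decline, each interval will be reported separately. The recipe is not widely tested, so we will verify that fermentation continues beyond 24 hours.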